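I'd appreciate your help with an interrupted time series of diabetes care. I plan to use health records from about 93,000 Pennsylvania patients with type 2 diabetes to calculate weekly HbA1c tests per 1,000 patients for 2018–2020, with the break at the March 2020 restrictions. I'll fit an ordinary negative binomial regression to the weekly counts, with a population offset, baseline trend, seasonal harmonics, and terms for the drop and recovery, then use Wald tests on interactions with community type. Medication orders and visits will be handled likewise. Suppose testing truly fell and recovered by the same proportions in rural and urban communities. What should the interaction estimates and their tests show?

Let's follow a patient. She is due for a test every three to six months, skips Thanksgiving week, postpones in March 2020, and returns when her clinic reopens. Her delay moves her next test too. Patients elsewhere in Pennsylvania live through much the same calendar, so our weekly counts are linked both over time and across communities. Ordinary negative binomial regression assumes neither link exists.

First, we have persistence over time. A local backlog lasts for weeks, and treating those weeks as independent understates uncertainty. If each community had its own residuals with a lag-one correlation of 0.5, true standard errors would be roughly 1.7 times those reported, and a nominal 5% test would reject about a quarter of the time.

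Second, we have shared shocks, which push the other way. At roughly two tests per patient per year, we get 3,500 weekly, or perhaps 1,000 per community type, with counting noise near 3%. Holidays and pandemic waves that our smooth terms miss could easily add scatter of 10%. The model treats that as independent noise in each community, although it largely cancels in the rural–urban contrast. That alone could make interaction standard errors about three times too large. These sizes are rough, but with one state and one calendar, I would expect the shared part to dominate.

So the interaction estimates should be near zero, with ratios of rate ratios near one, but we can't rely on the Wald tests having a 5% error rate. Most likely they will be nonsignificant with overly wide intervals, while persistent local disruptions could instead produce false positives. The residuals will tell us which applies. For tests, orders and visits alike, we should bootstrap blocks of consecutive weeks, keeping all communities together, or model the weekly rural-to-urban log rate ratio with autocorrelated errors.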